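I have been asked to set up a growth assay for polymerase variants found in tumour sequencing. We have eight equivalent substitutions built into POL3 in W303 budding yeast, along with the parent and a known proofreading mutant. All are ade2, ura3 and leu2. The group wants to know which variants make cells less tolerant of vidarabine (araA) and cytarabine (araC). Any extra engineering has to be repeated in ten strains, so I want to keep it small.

What stops these drugs from working in yeast? They must enter the cell and then be phosphorylated. I could imitate BrdU labelling strains with the transporter hENT1 and one kinase, but native uptake suffices on the right medium. The main block is the first phosphate. Deoxycytidine kinase handles araA poorly, and yeast's adenosine kinase gives no useful sensitivity, so both of my added genes should be kinases.

1. I will integrate one construct at LEU2, carrying human adenosine kinase (ADK) for araA and human deoxycytidine kinase (DCK) for araC. ADK gets the TEF1 promoter and CYC1 terminator, and DCK gets the ADH1 promoter and terminator.
2. I will use defined medium lacking thiamine, adenine, uracil and leucine, which means repairing ade2 and ura3 separately. Omitting thiamine may derepress native transporters. That is only an inference, but I will keep the omission.
3. I will titrate each drug on the engineered parent, a kinase-free control and the engineered Pol δ proofreading mutant, spotting threefold dilutions and following growth for five days.
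4. I will start around 10–20 μM. That range comes from strains also carrying hENT1 and thymidine kinase, so mine may differ. I want a dose that spares the parent and inhibits the proofreading mutant.
5. I will blot for both kinases in every strain before scoring variants, since unequal expression could pass for a polymerase defect. Gemcitabine will be my specificity control, because it should inhibit the parent and proofreading mutant about equally.

The pair is sufficient in W303, although assigning each kinase to its drug rests on substrate preferences. I would need single-gene strains to call either indispensable. I will add hENT1 only if sensitivity stays weak despite good expression, and I will not assume the assay transfers to rich medium.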